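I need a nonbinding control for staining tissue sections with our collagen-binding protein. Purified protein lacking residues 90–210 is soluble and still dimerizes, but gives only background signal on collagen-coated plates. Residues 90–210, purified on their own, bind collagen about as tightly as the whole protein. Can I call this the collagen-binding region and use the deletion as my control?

Yes, you can do both. A large deletion misleads when the activity belongs to a neighboring segment that the deletion has indirectly disabled. Your excised piece binds well by itself, so the activity does reside in what you removed.

Label the full protein and the deletion mutant to a similar degree, apply them to adjacent sections at equal molar concentrations, and image them with identical settings. Include a section without either protein to measure tissue background. Staining seen only with the full protein can be reported as dependent on the collagen-binding region.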